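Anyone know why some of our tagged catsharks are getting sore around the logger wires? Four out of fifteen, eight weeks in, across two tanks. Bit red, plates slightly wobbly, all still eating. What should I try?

Most likely the plates are rocking and the wires are rubbing the holes wider, as mounts often loosen once the initial swelling settles. Compare the four with a few healthy fish, checking these in order:

- If the holes are elongated and the plates have more play, refit under anaesthetic with thin silicone pads, snug without denting the skin. Don't simply tighten over inflamed tissue, since pressure also causes sores.
- Scuffed loggers or damage on one side suggest snagging. Catsharks wedge themselves into gaps, so swap narrow pipes for roomy shelters and cover coarse mesh. Film them overnight, when they're active.
- Rust staining suggests corrosion, so use titanium or 316 stainless throughout, without mixing metals.
- Swelling, discharge or spreading redness suggests secondary infection. Have your vet swab it before treating.

With both tanks affected and most fish fine, water is less likely to be the cause, but check ammonia, nitrite and temperature because they affect healing.

Let the vet know now, and photograph the sores beside a scale twice a week, checking the other eleven too. Remove the logger if there's no improvement in one to two weeks, or straight away if you see ulceration, wire cutting through or loss of appetite. If it recurs with well-fitted plates, move to a smaller or implanted logger.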